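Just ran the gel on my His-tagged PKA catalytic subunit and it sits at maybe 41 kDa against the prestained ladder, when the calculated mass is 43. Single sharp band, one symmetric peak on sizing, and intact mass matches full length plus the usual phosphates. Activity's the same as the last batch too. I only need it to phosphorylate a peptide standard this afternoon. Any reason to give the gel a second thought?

No, go ahead and use it. An apparent 41 kDa for a 43 kDa protein is within the normal error of SDS-PAGE, especially against a prestained ladder, whose dyes alter migration. The intact mass is the much better measurement and shows that the protein is full length, while the sizing peak and activity show that it's behaving properly.

Use the same conditions as for the last batch this afternoon, and note the apparent size and ladder in the prep record so the next person knows where to expect the band.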